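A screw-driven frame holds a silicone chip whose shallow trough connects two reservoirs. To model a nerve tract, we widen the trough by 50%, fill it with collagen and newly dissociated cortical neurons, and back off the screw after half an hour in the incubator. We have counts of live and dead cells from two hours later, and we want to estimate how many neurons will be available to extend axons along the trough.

Multiplying cells loaded by the early live fraction could greatly overestimate the answer. Survivors equal that product times the fraction escaping delayed death, which depends on release timing. Solid collagen probably transmits the trough's recoil to cells, and most can die by day 3, however rounded. Partly liquid collagen apparently lets fibrils turn instead. Therefore, back off the screw when fibrils first form, around five minutes at room temperature, and incubate afterwards. This is unconfirmed for cortical neurons, so count survivors on day 3 alongside chips that were never widened.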